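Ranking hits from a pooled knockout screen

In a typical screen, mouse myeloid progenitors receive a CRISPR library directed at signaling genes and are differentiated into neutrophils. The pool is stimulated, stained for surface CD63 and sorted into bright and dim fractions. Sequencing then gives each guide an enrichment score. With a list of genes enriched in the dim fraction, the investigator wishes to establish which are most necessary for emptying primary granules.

The final order must come from released cargo, measured one knockout at a time. Sorting detects a membrane protein that several kinds of vesicle carry. Losing one gene may abolish myeloperoxidase (MPO) secretion yet only halve the CD63 signal, while losing another reduces both in step. An essential gene can thus look like a middling hit, so moderate hits deserve follow-up too.

Cells may also be dim before stimulation. Loss of kinase pathway components such as SYK or SLP-76 can lower resting CD63 while preserving a strong fold response. Every line consequently needs a baseline of its own.

1. Rebuild the candidates as separate lines, together with a nontargeting control.
2. Test the stimulus on control cells. MPO may increase as little as twofold, so choose replication from the observed scatter.
3. Plate equal numbers of each line with and without stimulus, and incubate them for the same time.
4. Cool and centrifuge the plate, and freeze the supernatants with protease inhibitors at −80°C.
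5. Quantify MPO by ELISA, trying 1:30 to 1:50 first and adjusting to fit the standard curve.
6. Label unpermeabilized cells for viability, neutrophil identity and CD63, noting both brightness and the positive fraction. Set aside lines with poor survival, whose MPO escapes passively.
7. Within each experiment, calculate for each readout: percent inhibition = 100 × [1 − (stimulated knockout − unstimulated knockout) / (stimulated control − unstimulated control)].
8. Rank genes by mean MPO inhibition over at least three independent experiments, allowing ties within noise. Tabulate CD63 inhibition, relative resting CD63 and fold rise as well.

An altered baseline calls for staining total CD63 in permeabilized cells. Discordant readouts call for an elastase assay, and particulate stimuli call for an uptake check.

Few perturbations have been characterized with both readouts, so screen scores cannot be converted into release by a fixed factor. CD63 remains sufficient when the question concerns its mobilization.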